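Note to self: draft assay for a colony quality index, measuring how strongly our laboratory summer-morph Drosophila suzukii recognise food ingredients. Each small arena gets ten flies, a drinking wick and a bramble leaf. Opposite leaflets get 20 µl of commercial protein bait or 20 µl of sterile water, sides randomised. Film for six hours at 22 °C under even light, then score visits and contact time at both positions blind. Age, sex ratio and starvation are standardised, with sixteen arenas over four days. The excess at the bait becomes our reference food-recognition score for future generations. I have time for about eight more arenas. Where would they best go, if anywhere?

The bait supplies moisture as well as food, so could thirsty flies produce the excess? The drinking wick largely removes that explanation. The leaf supplies odours, microbes and resting places, but both drops sit on the same leaf and sides are randomised. Even lighting removes another reason to favour one position.

What else does a drop of bait put on a leaflet? Commercial protein baits are typically brown and viscous, and they dry to a tacky, visible deposit. Twenty microlitres of water is clear and may disappear well before six hours have passed. For much of the film, the comparison could therefore be between a conspicuous spot and bare leaf.

Would that matter to these flies? Drosophila suzukii responds to colour and contrast, so a dark spot could attract visits without being recognised as food. A tacky surface could then lengthen contact through impeded movement or grooming. Both measurements would move in the direction expected for food recognition. The deposit may also tell the scorer which side is which, despite coded films.

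The flies may well be responding mainly to the ingredients, but this design cannot establish how much. That matters for a lasting reference, because a later generation could lose sensitivity to food odours or tastes and still score respectably by approaching spots.

Would more of the same arenas help? Sixteen over four days, with age, sex ratio and starvation fixed, already provide a reasonable first estimate. Eight more would reduce its standard error by less than a fifth while leaving its meaning unresolved.

Put the eight arenas into a food-free imitation versus water, two on each of the same four days. Use something like methylcellulose with an odourless colourant, matched as closely as practical to the bait's appearance and consistency as it dries. If its excess is clearly small beside the bait's, keep the original score. If it reproduces a substantial share, or the result is too uncertain to exclude that, make the imitation your routine comparator and define recognition as the response to bait above it.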